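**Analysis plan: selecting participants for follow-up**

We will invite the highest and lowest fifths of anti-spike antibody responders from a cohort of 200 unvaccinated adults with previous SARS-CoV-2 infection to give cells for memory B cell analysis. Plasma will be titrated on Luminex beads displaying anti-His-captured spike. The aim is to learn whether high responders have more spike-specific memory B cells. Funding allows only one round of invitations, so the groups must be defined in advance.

A quick selection by EC50 would put many participants in the wrong groups and could hide a real difference in B cells. In this assay, EC50 bears little or no relation to independently measured antibody levels, probably because it omits the large differences in plateau height. We will therefore select by area under the titration curve (AUC), which agrees well with independent measurement.

Each plasma will be run at eight fourfold dilutions from 1/25. Every well will contain antigen-free beads, and every plate will carry a positive pool titration to monitor drift. We will subtract the empty-bead signal from the spike-bead signal and integrate against log dilution by the trapezoidal rule. All participants will be scored over the same range, and no curve will be rescaled to its own maximum.

AUC will be treated as an ordering, without claims about fold differences in antibody. We will invite the 40 participants with the largest areas and the 40 with the smallest, and compare memory B cell frequencies between those groups.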